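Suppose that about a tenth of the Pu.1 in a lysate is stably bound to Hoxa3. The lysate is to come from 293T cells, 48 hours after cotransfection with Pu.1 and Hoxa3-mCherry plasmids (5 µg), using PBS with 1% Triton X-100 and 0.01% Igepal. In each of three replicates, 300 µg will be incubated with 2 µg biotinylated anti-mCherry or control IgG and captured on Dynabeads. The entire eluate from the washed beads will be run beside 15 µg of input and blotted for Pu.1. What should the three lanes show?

The input lane should show a clear Pu.1 band, the anti-mCherry lane should show a band at the same position that is up to about twice as strong, and the control IgG lane should be blank or nearly so.

The input is 15 µg out of 300 µg, so it represents 5% of the Pu.1 offered to the beads. If a tenth is bound to Hoxa3, complete recovery would give the equivalent of 30 µg of lysate. Capture and washing always lose something, so a band between roughly equal to and twice the input is realistic in each replicate.

Could the mCherry tag be bringing Pu.1 down by itself? It would need to retain several percent of the Pu.1 through washing to rival this signal, and mCherry is a soluble, monomeric protein with no expected affinity for Pu.1. Its binding to the antibody is simply the intended capture, and general sticking to beads would appear in the IgG lane. With a tenth stably bound to Hoxa3, the tag does not alter the expected pattern.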